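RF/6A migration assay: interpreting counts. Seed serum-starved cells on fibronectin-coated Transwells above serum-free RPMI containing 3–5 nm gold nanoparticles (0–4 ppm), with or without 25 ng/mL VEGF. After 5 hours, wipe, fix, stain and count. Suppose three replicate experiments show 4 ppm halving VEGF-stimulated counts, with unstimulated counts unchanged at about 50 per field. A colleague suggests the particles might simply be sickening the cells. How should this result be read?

If I picture myself as one of these cells, I arrive starved and freshly detached, settle on the membrane and spend the first hour or so gripping fibronectin and spreading. Gold diffuses up through the pores, and I meet more of it as I squeeze through. Without serum to coat the particles, they could stick to me or be taken up, so the colleague's suggestion is reasonable.

But I have the same experience in the well without VEGF. There I must also attach, crawl through a pore and hold on underneath until fixation at five hours. If gold made me sick enough to halve my chance of finishing, the unstimulated count should drop from about 50 towards 25. It stays at 50 across three experiments, which leaves plenty of room to see a fall. Could I be vulnerable only when stimulated? That is possible, but VEGF generally helps me survive, and the injury would have to remove half the stimulated count within hours while sparing basal movement entirely. I find that unlikely.

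I also wonder whether the signal ever reaches me. VEGF shares the lower chamber with the gold throughout, with no serum proteins competing for the surface. It could adsorb there, leaving me healthy but with less of a gradient to follow. That would fit the counts well, although so would interference with my receptor signalling. Either is still inhibition of the VEGF response.

So I read this as 4 ppm gold selectively inhibiting VEGF-stimulated migration, with general toxicity an unlikely explanation given the unchanged baseline. I would report both sets of counts and the reduction in the increment above 50, which is more than half. A five-hour viability stain would add confirmation, while measuring free VEGF after removing the particles would address the mechanism, which these counts alone cannot identify.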